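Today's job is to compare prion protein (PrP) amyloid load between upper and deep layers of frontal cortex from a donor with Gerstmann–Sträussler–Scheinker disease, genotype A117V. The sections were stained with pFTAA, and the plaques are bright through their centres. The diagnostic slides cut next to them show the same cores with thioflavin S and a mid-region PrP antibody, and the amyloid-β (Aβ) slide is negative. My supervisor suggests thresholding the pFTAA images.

Will the bright area represent PrP amyloid? I would doubt it in F198S cerebellum, where pFTAA and HS-84 can leave real cores unlit and mark a surrounding zone that is probably Aβ. A threshold there may capture almost none of the intended material.

This is A117V neocortex, however, where these dyes do label plaques. The donor's own slides agree, since the fluorescence sits on independently identified PrP cores and there is no Aβ staining around them. Thresholding pFTAA is appropriate, and I have no reason to order more stains.

I will draw the upper and deep cortical regions, leaving out folds and tears. Then I will set a threshold against plaque-free background and apply it to all images taken at the same exposure. After a quick look to see that the masks follow the cores, I will calculate 100 × core area / sampled tissue area for each region. My supervisor will get both percentages and representative images, described as findings for this donor's frontal cortex.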